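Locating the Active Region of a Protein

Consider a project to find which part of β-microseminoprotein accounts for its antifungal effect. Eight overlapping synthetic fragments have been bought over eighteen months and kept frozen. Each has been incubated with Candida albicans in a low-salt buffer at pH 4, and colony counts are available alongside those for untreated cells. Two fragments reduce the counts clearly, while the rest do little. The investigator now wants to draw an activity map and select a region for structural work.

The fragments have spent different lengths of time in the freezer, so the map may reflect storage history as much as sequence. Peptides from this protein are inhibited by bound calcium, and they can lose activity in storage yet regain it with EDTA. An acidic buffer made without calcium is no safeguard, since the peptide may bring the ion with it. No region should be marked inactive until it has been assayed with a chelator.

Repeat the panel with roughly 10,000 cells per tube, keeping volume and pH uniform. Four conditions are needed, each in replicate: buffer (A), EDTA (B), fragment (C), and fragment premixed with equimolar EDTA (D). A suitable concentration is 25 µM of each. A and B can serve the whole panel. Include known active peptide with EDTA as a positive control, and plate after four hours at 37°C. From the mean colony counts, calculate:

Percent killing as stored = 100 × (1 − C/A)

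Recoverable percent killing = 100 × (1 − D/B)

Build the map from the second quantity. Dividing by B prevents any antifungal effect of EDTA alone from being credited to a fragment.

Where a fragment becomes active, supplement separate D tubes with 0.5 mM calcium chloride or 0.5 mM magnesium chloride. Loss of killing with calcium only supports calcium inhibition, although variants with substituted acidic residues may resist calcium at pH 4. Where a fragment stays inactive, repeat with a twofold molar excess of EDTA and a corresponding B tube. A negative counts only if the positive control kills and EDTA alone does not.

The evidence for recovery after storage is qualitative, and trace calcium is the probable rather than proven cause. Recovery may be partial, and degradation is not reversed. Any negative that defines a boundary on the map should therefore be checked against fresh peptide of the same sequence.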